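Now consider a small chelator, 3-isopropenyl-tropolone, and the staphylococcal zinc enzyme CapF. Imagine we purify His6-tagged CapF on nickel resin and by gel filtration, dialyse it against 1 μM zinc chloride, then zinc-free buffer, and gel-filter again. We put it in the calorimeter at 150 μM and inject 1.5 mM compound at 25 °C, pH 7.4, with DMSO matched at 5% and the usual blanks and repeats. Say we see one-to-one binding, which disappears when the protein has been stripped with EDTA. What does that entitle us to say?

We have left the His6 tag on, and it can hold zinc that EDTA would also remove. Could the compound be binding there? The tag binds zinc loosely, at roughly micromolar affinity, and we followed a modest zinc exposure with zinc-free dialysis and gel filtration, so little should remain on it. To explain our titration, nearly every tag would have to retain zinc while the enzyme's own site stayed silent; if both bound compound, we would expect more than one equivalent. We can therefore say that CapF binds one molecule of compound per subunit in a metal-dependent manner, most reasonably at its own zinc site, with the affinity given by our fit.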